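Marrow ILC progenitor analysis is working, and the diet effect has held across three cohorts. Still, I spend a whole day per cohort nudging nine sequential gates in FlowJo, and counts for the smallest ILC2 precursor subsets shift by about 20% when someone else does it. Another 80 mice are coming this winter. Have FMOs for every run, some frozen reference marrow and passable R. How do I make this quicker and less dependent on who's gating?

I'd script your existing hierarchy in R with flowWorkspace and openCyto. Allow about a week to set up, then perhaps an hour of review per cohort.

Compensate, apply a fixed transformation and remove unstable acquisition with PeacoQC. Use gate_mindensity for clearly separated markers, and set dim ones from each run's FMOs, starting at the 99.5th percentile. Apply the same thresholds to every mouse in a run, since fitting rare gates individually adds noise and can absorb your diet effect. Aim for a few thousand parent events per FMO, going up a level if necessary.

Tune it blind to diet on one cohort, lock it, then test on the other two and review the plots for every mouse. Check raw counts too: 25 events carry 20% sampling error, so aim for at least 100 in your smallest subset.

This winter, balance diets within runs and stain a reference aliquot each time, freezing enough from one pool now. Add CytoNorm only if those references show drift that your gates can't handle.

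If scripting stalls, a shared FlowJo template with group gates and the same FMO rules gets you much of the benefit. Either way, first swap your colleague's gates into your analysis one at a time. One or two probably explain most of the disagreement.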